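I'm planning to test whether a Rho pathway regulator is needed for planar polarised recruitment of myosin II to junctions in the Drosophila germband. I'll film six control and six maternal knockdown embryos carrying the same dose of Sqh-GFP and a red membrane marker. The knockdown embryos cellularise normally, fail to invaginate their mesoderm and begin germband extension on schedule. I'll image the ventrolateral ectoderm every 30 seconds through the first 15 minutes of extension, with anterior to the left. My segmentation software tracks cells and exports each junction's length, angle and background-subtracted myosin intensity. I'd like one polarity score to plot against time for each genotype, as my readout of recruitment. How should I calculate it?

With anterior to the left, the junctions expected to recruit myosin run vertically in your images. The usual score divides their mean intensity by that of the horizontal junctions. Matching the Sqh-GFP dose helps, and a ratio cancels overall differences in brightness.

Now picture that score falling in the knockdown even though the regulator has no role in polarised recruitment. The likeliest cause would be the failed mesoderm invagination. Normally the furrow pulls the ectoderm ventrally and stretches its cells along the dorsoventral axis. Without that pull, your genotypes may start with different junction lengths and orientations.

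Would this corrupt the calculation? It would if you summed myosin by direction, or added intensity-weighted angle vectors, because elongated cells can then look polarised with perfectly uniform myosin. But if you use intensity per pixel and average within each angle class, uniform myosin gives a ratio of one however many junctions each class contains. Uniform myosin is too easy a test, though. What happens when some junctions are already bright? Imagine one lying 40 degrees from vertical. In a control, the furrow may swing it into your vertical class, while in the knockdown it stays oblique. The ratio can then differ although neither junction has gained any myosin. You need a score that stays the same when a cell turns.

Geometry shows that this bias is possible, but not how large it will be. Evidence on its importance is mixed between laboratories, so do not assume that it holds in your movies.

Fit each cell's per-pixel junction intensities to m + a cos 2θ + b sin 2θ, with θ the junction angle, and use √(a² + b²) as its polarity. Take this magnitude before averaging, or differently oriented cells will cancel. Plot the embryo averages against time from extension onset, treating embryos as replicates.

Check the alignment effect by comparing cell orientations and fitted polarity angles between genotypes. Also shuffle intensities among each cell's junctions to find the amplitude that noise alone produces. I am fairly confident in this readout, although altered tension could still contribute to a real difference in recruitment.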